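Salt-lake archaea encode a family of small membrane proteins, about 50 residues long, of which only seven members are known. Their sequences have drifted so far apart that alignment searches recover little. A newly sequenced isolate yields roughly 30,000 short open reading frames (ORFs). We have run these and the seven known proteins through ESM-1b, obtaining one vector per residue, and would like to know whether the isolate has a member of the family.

Averaging over residues gives each sequence a single vector with a direction and a magnitude. For a query q and an ORF x separated by angle θ, expanding the squared Euclidean distance gives

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

The first term measures disagreement in magnitude. Normalizing both vectors removes it and leaves 2(1 − cos θ), so Euclidean ranking of unit vectors is exactly cosine ranking.

Now suppose that an unrelated ORF has probability p of pointing closer to the query than a distant relative does. Among N ORFs, about Np will outrank that relative. A rate that is harmless among hundreds can therefore fill the shortlist in a genome. Related queries may attract the same competitors, so cosine can fail with all seven. Magnitude offers another way to reject those competitors, although this explanation remains untested.

The resulting procedure is as follows.

1. Include all six-frame ORFs of 30–150 residues, because gene callers can skip real ones.
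2. Average the embeddings of each ORF and full-length query, and leave them unscaled.
3. Sort by ascending Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)². Both respond to magnitude. This is the decisive step.
4. Place the known members in a whole-genome background and require them to retrieve one another within the top five, ignoring self-matches. The algebra guarantees no winner, the evidence comes from few peptides, and findings differ between labs, so use this test to choose the metric for your family.
5. Plot the 50 lowest distances per query, and prioritize ORFs that reach the top two for several queries with a gap behind them.
6. Examine their hydrophobic segments and gene neighborhoods, expecting some false positives.

An empty cosine shortlist says little about absence. Report "not detected" only from a pipeline that has passed step 4.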